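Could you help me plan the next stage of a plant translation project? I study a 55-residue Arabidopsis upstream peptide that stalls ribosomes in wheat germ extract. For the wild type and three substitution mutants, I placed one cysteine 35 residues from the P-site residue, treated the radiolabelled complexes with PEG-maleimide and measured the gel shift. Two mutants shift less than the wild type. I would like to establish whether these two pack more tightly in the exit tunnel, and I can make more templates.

Leave the mutants unranked for now. Even cysteines outside the ribosome label incompletely, reaching a plateau that differs between constructs. An extended chain can level off at about a quarter while a compact one approaches half, so your weaker shifts could belong to either shape. You need to find where each chain becomes protected.

1. For all four peptides, make single-cysteine versions about 20, 25, 30, 35, 40 and 45 residues from the P-site residue. Extend any series that lacks a protected floor or an exposed plateau.

2. Include compact and extended references. The extended one can carry a compaction-blocking proline, or end just before the arrest motif is complete on mRNA without a stop codon. If you use truncation, check that the complete motif held this way keeps its boundary.

3. Isolate the complexes and label them identically, for example with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench, precipitate the peptidyl-tRNA and run your gels.

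4. Subtract background and calculate f = shifted/(shifted + unshifted).

5. Divide every f by the plateau of that same peptide, and report the interval where the ratio crosses one half. This step matters most, because borrowing the wild-type plateau would bring the original ambiguity back.

6. Compare the intervals with your references. A crossing farther from the P site means that more residues fit inside, so the chain is more compact.

7. Release the chains with RNase and confirm that protected cysteines become reactive. Labelling may still reach only about half.

As a loose guide, extended chains protect a little over 20 residues and compact chains a little over 30. That guide rests on one bacterial peptide, so let your references set the scale for wheat ribosomes. The scan cannot separate a tight local helix from diffuse compaction, and stalling needs its own measurement.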